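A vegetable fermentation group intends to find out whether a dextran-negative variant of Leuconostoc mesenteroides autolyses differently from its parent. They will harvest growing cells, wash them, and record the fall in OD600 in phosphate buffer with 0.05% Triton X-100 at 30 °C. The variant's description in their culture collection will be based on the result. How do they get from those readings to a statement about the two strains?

First add detergent-free suspensions at 37 °C, as part of a design that crosses detergent with temperature. The reason follows from what the readings contain.

After blank subtraction, OD600 is roughly proportional to the amount of intact cell material. The fraction remaining at time t is therefore about ODt/OD0, and percentage lysis is

L = 100 × (1 − ODt/OD0).

L belongs to a strain in a given medium at a given temperature. For a fixed time, define

gap(condition) = mean L of the variant − mean L of the parent.

The proposed assay estimates only the gap in Triton at 30 °C. Extending that value to other conditions assumes that detergent and temperature move both strains equally. This assumption fails in some lactococci, where relatives differ in plain buffer at 37 °C, match in Triton, and both lyse weakly in plain buffer at 30 °C. Changing just one factor would miss such a gap. Whether Leuconostoc does the same is an open question that four conditions will test for this pair.

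1. Grow at least three independent cultures per strain in their usual medium to the same point in exponential phase, around an OD600 of 0.6.
2. Centrifuge at 5,000 × g for 15 minutes at 4 °C, then wash once with 50 mM potassium phosphate, pH 7.0.
3. Suspend in that buffer at an OD600 of 0.7, with and without 0.05% Triton.
4. Incubate both preparations in microplates at 30 and 37 °C, with blanks, and read every 15 minutes.
5. Calculate L for every culture and compare each of the four gaps with the variation among cultures.

A gap that survives Triton means the detergent assay suffices. A gap confined to plain buffer means that condition should be kept. If neither strain lyses much, incubate longer, and if both lyse clearly and equally, record no difference under those conditions. Write the collection entry from these comparisons, giving the buffer and temperature for each.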